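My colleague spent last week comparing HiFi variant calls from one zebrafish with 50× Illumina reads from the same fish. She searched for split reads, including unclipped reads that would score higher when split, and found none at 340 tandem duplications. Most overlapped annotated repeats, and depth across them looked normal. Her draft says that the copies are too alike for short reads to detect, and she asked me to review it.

Neither observation establishes her conclusion. A repeat can contain a distinctive junction, and normal depth can consist of error-laden reads or reads from other copies. Most unsupported human duplications have recognizable junctions that were poorly sequenced. Whether zebrafish behave similarly needs checking, so I requested three additions.

1. She should assemble each variant haplotype with 2 kb flanks, using calls at least 4 kb apart. It must show one correctly sized event, no remaining variants, and close agreement with at least three spanning long reads. Otherwise consensus mistakes will distort everything downstream.

2. She should score all read-length windows over the breakpoints against the reference and against a copy containing only the duplication, then calculate the proportion favoring that copy.

3. She should remap the Illumina reads to the assembled haplotypes and tally perfect breakpoint crossings, also doing so for supported duplications as a baseline.

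Her explanation holds where the proportion is under 0.3, although sequencing may be poor there too. Where it reaches 0.5 with fewer than five perfect reads, she should report likely poor sequencing. Where both are high, she should examine her software thresholds.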